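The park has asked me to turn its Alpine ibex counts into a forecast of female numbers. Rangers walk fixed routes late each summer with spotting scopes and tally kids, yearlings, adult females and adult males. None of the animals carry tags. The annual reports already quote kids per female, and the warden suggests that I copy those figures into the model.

My worry is who those "adult females" really are. Across a valley, a yearling of either sex can look like one. The rangers do list some yearlings, but that tells me nothing about how many others slipped through in a given summer. Giving the reported ratio only to mothers would make the forecast too gloomy.

I will go back to the tallies and compute R = kids / (recorded adult females + all yearlings) for each year. A mislabeled yearling then stays in the denominator either way.

In the forecast, I will first survive the animals forward to the next count, obtaining Y yearling females and A older females. Then I will add 0.5 × R × (A + 2Y) female kids, using that count's R. Although yearlings have no kids, they diluted the ratio and must be multiplied back in, once for themselves and once for their unmodeled brothers. If yearlings make up a sixth of the pool, omitting them loses a sixth of the kids.

I should ask whether young males use the routes as much as young females do. Given independent evidence of a difference, my multiplier becomes one plus the yearling males per yearling female. Kids hidden behind rocks are a separate problem.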